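To see how well two peptides mix within a fiber, chemists give each a different dye and take pictures. Yet trading the dyes can change the apparent mixing, even when few molecules carry one. The dyes probably disturb the two peptides unequally. More generally, one label can do different things to different carriers.

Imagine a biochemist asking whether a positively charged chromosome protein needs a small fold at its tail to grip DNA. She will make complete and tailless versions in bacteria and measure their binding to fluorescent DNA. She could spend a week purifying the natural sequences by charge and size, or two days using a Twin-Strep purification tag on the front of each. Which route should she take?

The quick route looks fair, but it puts one attachment on two different molecules and assumes an equal effect. Her tag is the dye, and her two versions are the peptides. Proteins can hold DNA at several places, so if the tag hinders a minor contact, the complete protein may barely notice while the tailless one struggles. She would wrongly declare the tail necessary. This distortion can happen, although obstruction is only its probable explanation and its frequency is unknown.

She should take the week, because matching tags do not guarantee a matched comparison. If she must use tags, she should try both proteins tagged at each end. She also needs a precaution that the fibers wouldn't suggest: DNA length can flip the answer too. She should test 20, 40 and 60 base pairs, and call the tail required only if binding disappears on all three.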